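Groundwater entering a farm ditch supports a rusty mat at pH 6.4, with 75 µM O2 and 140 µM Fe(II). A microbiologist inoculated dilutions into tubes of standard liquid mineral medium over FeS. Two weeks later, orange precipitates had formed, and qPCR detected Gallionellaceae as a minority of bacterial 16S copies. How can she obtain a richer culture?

Follow a growing cell. It oxidizes Fe(II), produces dense oxides and sinks with them. Its landing place therefore determines its environment, and FeS leaves almost no oxygen there. It follows that the landing place must lie beside the iron source. Cast a plain agarose base, set FeS slantwise on one side, and keep the remainder bare as a shelf. Cover it with liquid matching the ditch's major ions. Because oxygen declines downward, begin with air above. This reasoning rests on sterile-tube chemistry, so measure O2 and Fe(II) at your own shelf and adjust plug size toward ditch values.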